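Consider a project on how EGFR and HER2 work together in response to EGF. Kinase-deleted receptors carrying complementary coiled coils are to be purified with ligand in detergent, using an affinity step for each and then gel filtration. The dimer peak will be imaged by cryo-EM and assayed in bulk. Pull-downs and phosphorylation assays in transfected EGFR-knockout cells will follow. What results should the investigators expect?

Question 1. What should they expect to find in the dimer peak?

They should be prepared for two species. Alongside EGFR/HER2, EGFR homodimers can amount to roughly half the dimer particles, despite the tether and the selection for both subunits. The untethered EGF-induced homodimer is far more stable than the heterodimer, which probably plays a part. Classification can separate the species for a structure, but a bulk assay adds their contributions together.

Question 2. What will the bulk assay report, and how can they obtain the heterodimer's share?

It will report the activity of the whole preparation. Freezing and particle selection could favor homodimers, so the composition must be measured in solution. They should expose samples to excess HER2-only capture resin and to blank resin, and blot what stays unbound for both receptors. Loss of EGFR with HER2, but not on the blank, indicates little homodimer. EGFR remaining after full HER2 removal calls for gel filtration to tell homodimer from monomer, either of which might also be released by dissociation during capture.

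Quantitative mass spectrometry of the pool supplies the EGFR:HER2 molar ratio, R. With only the two dimers present, the heterodimer fraction is f = 2/(R + 1). Given a matched homodimer measurement and independent contributions, k_hetero = [k_obs − (1 − f) × k_homo]/f, with every rate stated per dimer.

Question 3. Which change will separate the dimers in the pull-downs and cells, and with what outcome?

Substituting a glycine–serine linker for EGFR's dimerization arm, residues 266–281 counting the signal peptide, does so because the homodimer depends on that arm and the heterodimer depends only on HER2's. EGFR self-association and EGF-induced EGFR phosphorylation will fall strongly, although some may remain. HER2 binding and phosphorylation will persist. They should run this mutant beside wild-type EGFR and include HER2 with its arm, residues 270–285, replaced as the negative control.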